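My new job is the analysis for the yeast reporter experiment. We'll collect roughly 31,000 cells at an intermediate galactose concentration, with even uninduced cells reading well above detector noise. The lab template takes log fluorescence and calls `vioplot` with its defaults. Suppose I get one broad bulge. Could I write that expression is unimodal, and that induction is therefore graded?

Dim cells vanishing into the noise would be the standard worry, but even our uninduced cells clear it. What bothers me more is arguing from a missing dip when the display itself evens things out. Any method that shares density between nearby values makes dips shallower, and can remove them.

For me, that dip would separate off cells from on cells. Losing it would make a switch look like a graded response.

I'm tempted to trust the cell count and a textbook bandwidth. Yet at this very size, default `vioplot` can draw one bulge for equal groups 2.5 within-group standard deviations (SD) apart, probably from oversmoothing. So the bulge won't earn me "unimodal".

I'll run `diptest::dip.test(x)` on the log values and replot with `DataVisualizations::MDplot` and `geom_violin`. I'll also simulate single groups and pairs 2 to 3 SD apart, about 100 times each. Two equal Gaussian states less than 2 SD apart would truly have one mode, so I can't prove a graded response this way. If everything is negative, I'll write "no evidence of multimodality" and give my detection limit.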